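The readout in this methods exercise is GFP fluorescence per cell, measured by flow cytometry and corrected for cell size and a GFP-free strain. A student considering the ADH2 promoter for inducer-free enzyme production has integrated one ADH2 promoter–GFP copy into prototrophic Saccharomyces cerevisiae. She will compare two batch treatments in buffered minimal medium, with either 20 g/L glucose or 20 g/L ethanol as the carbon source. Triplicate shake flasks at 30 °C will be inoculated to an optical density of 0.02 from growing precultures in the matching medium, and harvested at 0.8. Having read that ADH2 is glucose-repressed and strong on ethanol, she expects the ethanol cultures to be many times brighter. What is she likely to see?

The ADH2 promoter is repressed by glucose and activated through Adr1 and Cat8 when glucose is absent. The prediction therefore requires the glucose cultures to remain repressed at harvest, the ethanol cultures to be active, and fluorescence to reflect that difference.

The first risk is glucose exhaustion, which switches ADH2 on late in batch culture. An optical density of 0.8 corresponds to roughly 0.2 to 0.5 g/L of dry biomass. At a fermentative yield near 0.1 g per gram, this consumes about 2 to 5 g/L of glucose, leaving at least 15 g/L. Repression should hold, and the little ethanol produced will not override it.

The second is inherited GFP. The precultures are growing in matching medium, and the fortyfold increase from 0.02 to 0.8 adds more than five doublings, so both treatments should be near their steady levels.

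The third is whether ethanol supports expression. The promoter is often used after glucose runs out, but its activation depends on the absence of glucose and does not require that transition. A prototroph adapted to ethanol should grow, although slowly, and 20 g/L is well below seriously toxic concentrations. Harvesting at equal density accommodates the longer growth time.

The last is the reporter. At this low density, shaken flasks should supply enough oxygen for GFP maturation, and buffering limits acid stress. Size and autofluorescence are already corrected. Slower growth on ethanol allows more GFP to accumulate and mature, which reinforces the expected difference, although it means the brightness ratio is not purely a ratio of transcription rates.

She is likely to see what she expects: ethanol cultures many times brighter, plausibly by tens of times or more, with glucose cultures close to the GFP-free background. The exact ratio will be uncertain because its denominator is so small. The experiment can go ahead as planned.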